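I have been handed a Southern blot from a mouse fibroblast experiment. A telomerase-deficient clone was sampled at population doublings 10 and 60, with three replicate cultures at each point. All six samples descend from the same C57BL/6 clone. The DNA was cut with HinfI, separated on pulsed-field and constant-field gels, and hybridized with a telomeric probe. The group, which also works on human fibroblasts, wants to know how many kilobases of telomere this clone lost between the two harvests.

I should subtract the late mean fragment length from the early one, using lanes from the same gel. For each lane, I will calculate M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the background-subtracted intensity at length Lᵢ.

Does anything need to come off those means first? Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA. That matters when someone wants an absolute repeat length or a comparison with human cells, whose fragments carry only a few extra kilobases. Here, though, every sample comes from one clone cut with one enzyme, and the question concerns a difference. Both harvests carry the same subtelomeric stretch, so it contributes nothing to that difference. A calibration series would leave my answer unchanged.

I will go ahead as usual, checking the constant-field gel for small fragments that the pulsed-field run could miss. My report will give both means, labeled as fragment lengths, and the loss in kilobases, with its uncertainty estimated from the replicate cultures.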